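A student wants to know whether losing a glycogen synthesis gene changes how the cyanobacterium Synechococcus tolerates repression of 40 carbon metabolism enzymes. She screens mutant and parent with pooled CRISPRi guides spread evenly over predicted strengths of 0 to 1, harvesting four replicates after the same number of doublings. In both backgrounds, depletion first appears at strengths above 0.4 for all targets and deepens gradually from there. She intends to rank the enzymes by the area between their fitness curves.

Question 1. Under what circumstances can a ranking like hers overlook a real difference?

Answer. It can fail when slight repression already costs the parent dearly and costs the mutant still more. The curves then share a floor over most strengths, and their brief separation among the weakest guides averages to almost nothing. One would then also test the difference in fitted fitness at strength zero and report hits from either test.

Question 2. Do her data fit that description?

Answer. They do not, because nothing depletes until strength exceeds 0.4. Both strains have fitness near zero at the weak end, so a comparison there has little to find. Her responses unfold gradually over a broad range, which area captures well.

Question 3. How should she finish the analysis?

Answer. She should carry on as intended. She fits log2 fold change relative to non-targeting guides against strength, averages the mutant curve minus the parent curve, and obtains a 95% interval by a paired bootstrap that includes replicates. Enzymes whose intervals exclude zero are candidates, with negative scores indicating that the mutant tolerates repression less well.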